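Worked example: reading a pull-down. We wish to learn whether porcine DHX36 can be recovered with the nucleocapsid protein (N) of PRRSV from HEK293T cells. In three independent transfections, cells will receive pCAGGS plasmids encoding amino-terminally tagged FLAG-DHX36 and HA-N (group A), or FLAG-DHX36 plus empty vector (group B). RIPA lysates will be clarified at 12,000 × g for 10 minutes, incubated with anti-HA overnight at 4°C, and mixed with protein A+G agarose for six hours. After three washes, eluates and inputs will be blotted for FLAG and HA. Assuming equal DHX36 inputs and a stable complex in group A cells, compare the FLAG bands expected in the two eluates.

I start with what the antibody can capture. In group A, anti-HA binds HA-N, and any FLAG-DHX36 attached to it comes down with the beads. Group B has the same amount of DHX36, antibody and agarose but no bait, so its FLAG signal measures background sticking.

Could the complex fall apart after lysis? Stability in cells doesn't guarantee stability overnight in RIPA, which usually contains deoxycholate and sometimes 0.1% SDS. To erase the difference, though, the buffer would have to strip off nearly all the bound DHX36. Stable complexes are often recovered from RIPA, and with both partners overexpressed, a small surviving fraction is enough for a FLAG blot. I would expect some loss of yield at most.

Could DHX36 stick to the agarose during those six hours? Some might, but equal inputs should give similar background in both groups. It would have to rival the specific recovery after three washes to obscure the comparison, which seems unlikely. Antibody chains at about 50 and 25 kDa also run well below DHX36.

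I also notice that both proteins bind RNA and that there is no nuclease step, so cellular RNA could bridge them. That is quite plausible, and I would want an RNase-treated sample before claiming an RNA-independent interaction. But the question is only whether DHX36 can be recovered with N, and a bridged complex would still be recovered.

I therefore expect a clear FLAG-DHX36 band at roughly 115 kDa in the group A eluate, and no band or a much fainter one in group B, despite matching FLAG inputs. HA-N, at roughly 15 kDa, should appear only in group A's input and eluate. That pattern would show that DHX36 co-precipitates with N, without establishing direct contact.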